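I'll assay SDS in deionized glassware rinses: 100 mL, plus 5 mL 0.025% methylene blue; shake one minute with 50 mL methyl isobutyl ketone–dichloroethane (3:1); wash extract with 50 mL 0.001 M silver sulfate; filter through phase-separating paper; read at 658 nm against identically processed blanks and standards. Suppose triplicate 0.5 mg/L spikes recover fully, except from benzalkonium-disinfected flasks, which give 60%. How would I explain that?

Let's start with what makes the extract blue. Methylene blue is a cation, and dodecyl sulfate carries it into the solvent as a one-to-one ion pair. We therefore measure only the SDS that is paired with dye. Benzalkonium is also a cation, and its long hydrophobic chain makes it a much stronger partner for dodecyl sulfate. That pair is colourless, so any SDS it takes disappears from our reading.

Could a residue be enough? Our spike is 50 µg of SDS in 100 mL, or about 170 nmol, and we're missing 40%, about 70 nmol. At one-to-one pairing, we need roughly 25 µg of benzalkonium chloride, or somewhat more given competition from the excess dye. That is the amount in only 25 µL of a 0.1% disinfectant, and benzalkonium adsorbs to glass, so such carryover is very plausible.

We should also ask whether the silver wash strips real dye–surfactant pairs from the extract. Silver precipitates halides, which helps remove dye carried over by those ions, but it has no comparable affinity for dodecyl sulfate, and the hydrophobic dye pair strongly favours the solvent. Any modest loss would also affect our identically washed standards and cancel out. To explain the result, the wash would have to remove an extra 40% only from samples in disinfected flasks, while every other spike recovered fully. We can set that aside.

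So we'd explain the 60% recovery as negative interference from residual benzalkonium, which ties up about 0.2 mg/L of the SDS and prevents it from extracting dye. Unspiked rinses from those flasks will also understate any SDS present. We can confirm this by adding roughly 0.25 mg/L benzalkonium chloride to a standard in clean glassware and looking for a similar drop. For the assay, we should use flasks that haven't met the disinfectant, or clean them with alcohol and thorough water rinses until spikes recover fully.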